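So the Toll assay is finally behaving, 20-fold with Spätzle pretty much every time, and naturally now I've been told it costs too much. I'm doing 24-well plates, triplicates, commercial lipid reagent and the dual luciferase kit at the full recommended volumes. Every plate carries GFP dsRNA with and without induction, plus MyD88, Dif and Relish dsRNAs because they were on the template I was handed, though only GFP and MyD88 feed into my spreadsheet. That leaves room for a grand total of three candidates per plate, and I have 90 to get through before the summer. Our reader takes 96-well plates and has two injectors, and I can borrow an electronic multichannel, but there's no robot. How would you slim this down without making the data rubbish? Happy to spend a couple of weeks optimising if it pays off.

Move to 96-well plates, drop Dif and Relish from the routine layout, and cut the luciferase volumes. GFP with and without induction gives you the window, and MyD88 shows that RNAi worked. Dif is largely dispensable for Spätzle-induced Drosomycin in S2 cells, whereas Relish can be needed alongside Dorsal, making it a poor negative control. This varies between labs, so check your old plates, and use imd or kenny as the specificity control in follow-up work.

Fill the outer wells with PBS and use the inner 60. That holds your three controls and 17 induced candidates in triplicate, so all 90 fit on six plates instead of 30. I'd run 15 per plate, which is still six plates, and give the spare wells to induced GFP, since every comparison depends on it.

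Start at a fifth of your current amounts per well, typically around 50,000 cells in 100 µl. Array the dsRNAs, add a plasmid master mix and then diluted lipid, let complexes form, and add cells with the multichannel. Remix the reservoir often, keep your current timing, and incubate in a humid box.

Lyse in 30 µl, transfer 10 to 20 µl to a white plate, and inject 25 µl of each reagent, if your injectors are accurate at that volume. Against the usual 100 µl, that quarters the cost per well. Read plates in batches, because priming wastes a surprising amount.

Spend week one testing two cell densities against three lipid doses, and comparing 25, 50 and 100 µl of reagent on pooled lysate. Check that firefly is still fully quenched, using a firefly-only lysate. In week two, run control plates on separate days, including any candidates you've already measured. I'd accept at least tenfold induction, replicate CVs under 20%, and MyD88 suppression close to what you get now. If it's too noisy, 48-well cultures with the reduced read volumes still save plenty.

Then screen twice on different days. If money is still tight, two runs in duplicate beat one in triplicate. Keep Renilla to flag toxicity, and confirm hits with a non-overlapping dsRNA, with and without Spätzle.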